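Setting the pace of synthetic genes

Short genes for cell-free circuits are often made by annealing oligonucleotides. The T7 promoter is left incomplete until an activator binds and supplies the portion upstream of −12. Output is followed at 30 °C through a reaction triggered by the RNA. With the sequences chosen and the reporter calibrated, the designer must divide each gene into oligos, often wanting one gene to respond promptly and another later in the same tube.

The choice of which strand to divide is itself a rate setting. Intuition favors protecting the template, since the enzyme copies it. Yet a template nick at −12 is well tolerated, while a non-template nick roughly doubles the response time.

For the prompt gene, run the non-template strand unbroken from an upstream docking arm to the end of the transcribed region. Terminate the template's 3′ end at −12, and complete that strand with an activator that pairs stably with the arm, added at one equivalent or more. For the later gene, leave the template whole and divide the non-template strand. Diluting the polymerase cannot substitute for this, as it slows both genes.

The order of the two layouts is better established than their exact ratio, and a template nick may still carry a small cost. Calibrate them with a common transcript and enzyme batch, including intact and unactivated controls. Record onset and half-response times, since final yields can converge. Other temperatures, nick positions, promoters and polymerases require fresh measurements.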